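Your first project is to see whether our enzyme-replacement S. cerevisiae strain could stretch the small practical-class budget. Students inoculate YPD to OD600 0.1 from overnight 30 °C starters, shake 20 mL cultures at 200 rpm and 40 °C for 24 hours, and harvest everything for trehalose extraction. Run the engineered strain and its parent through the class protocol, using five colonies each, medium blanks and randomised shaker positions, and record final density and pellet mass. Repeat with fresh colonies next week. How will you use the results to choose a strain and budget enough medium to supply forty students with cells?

Density and pellet mass would tell me which strain makes more cells per bottle of YPD, but the students need those cells for their trehalose. Biomass is a fair guide only if both strains contain similar amounts per gram. At 40 °C, yeast is near its upper growth limit and accumulates trehalose as part of its stress response, while the amount left at 24 hours also depends on whether the glucose has run out. A strain that grows better could therefore give a larger but poorer pellet. I can't say how likely that is without knowing what the replacement enzyme does.

The enzyme might also work well at 30 °C and fail at 40 °C, so healthy starters promise little. However, the comparison already uses the class temperature, volume and duration, and would expose that failure. It just means my budget must come from these cultures, since familiar YPD yields could be far too generous. Heat-stressed cells can swell and scatter light differently, so I would trust consistently drained pellets over OD600 if the two disagreed.

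Uneven shaker heating is covered by randomisation, and contaminated medium by the blanks. Five colonies in each of two weeks should reveal any advantage large enough to matter financially.

I'll run the comparison as described, then put the weighed pellets through the class trehalose extraction and assay. I'll choose the engineered strain only if it gives more trehalose per millilitre of medium in both weeks, by more than the colony scatter, and otherwise keep the parent. Forty individual cultures need 800 mL, or about a litre with starters and spares. I'll scale that using the chosen strain's lower yields, budgeting half only if even its poorer flasks supply two students, because a slightly larger pellet saves nothing while everyone still uses 20 mL.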